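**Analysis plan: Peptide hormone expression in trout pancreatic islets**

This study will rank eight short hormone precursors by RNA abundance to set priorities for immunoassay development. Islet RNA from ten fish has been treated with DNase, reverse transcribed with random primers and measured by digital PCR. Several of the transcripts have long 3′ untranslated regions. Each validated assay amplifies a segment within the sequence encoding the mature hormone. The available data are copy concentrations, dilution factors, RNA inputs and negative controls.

Long 3′ untranslated regions can inflate a peptide gene's rank when their reads are included in whole-transcript RNA-seq estimates, in which case coding coverage is the better measure. Our assays detect only hormone-coding sequence, so excess untranslated RNA cannot add to the counts, and no adjustment is needed.

We will follow the standard analysis. After checking controls, we will correct for dilution, express each result as copies per nanogram of input RNA and rank genes by their mean across fish. The subsequent immunoassays will establish how much of each hormone is present.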